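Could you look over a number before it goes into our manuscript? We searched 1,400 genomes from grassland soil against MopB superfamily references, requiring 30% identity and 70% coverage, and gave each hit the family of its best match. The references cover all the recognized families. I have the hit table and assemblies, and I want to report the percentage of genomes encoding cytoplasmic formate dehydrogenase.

Check the metal ligand in every hit, however strong, before reporting prevalence. The cofactor-less complex I subunit Nqo3/NuoG can match formate dehydrogenase best even when Nqo3 is among your references, because one missing ligand barely changes the score.

Align full translations, preserving selenocysteine, with references from both families. Locate the metal-ligand column using a known structure, avoiding the iron-sulfur cysteines. Keep sequences with cysteine or selenocysteine there, exclude well-aligned sequences with neither, and mark the rest unresolved. Divide genomes with a retained hit by 1,400, then report that figure again with unresolved candidates included.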